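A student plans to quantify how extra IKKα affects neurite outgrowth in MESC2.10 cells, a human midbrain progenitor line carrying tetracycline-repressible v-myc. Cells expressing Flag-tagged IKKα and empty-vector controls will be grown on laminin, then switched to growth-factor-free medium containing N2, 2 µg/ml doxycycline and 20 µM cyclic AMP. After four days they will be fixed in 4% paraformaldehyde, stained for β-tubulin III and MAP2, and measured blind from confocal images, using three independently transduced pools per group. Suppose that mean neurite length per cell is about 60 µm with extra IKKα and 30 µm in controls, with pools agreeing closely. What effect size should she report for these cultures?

I start with what neurite measurement assumes. It grew up around primary neurons and similar cultures, and relies on cells that have left the cell cycle, attach well and extend processes that can be traced. MESC2.10 cells are kept dividing by v-myc, so I need to ask whether they meet those conditions. Here doxycycline represses v-myc, growth factors are withdrawn, and laminin, N2 and cyclic AMP support neuronal differentiation. Four days is a reasonable time for early outgrowth, β-tubulin III and MAP2 mark the relevant processes, and lengths of 30 to 60 µm are readily traced. The material suits the method.

I do wonder whether an immortalised line might respond to IKKα differently from ordinary progenitors. It might, and that would matter for a claim about human midbrain neurons generally. But she is estimating the effect in these cultures, where both groups share the same background and treatment. Even a response unique to this line would leave that number unchanged. Close agreement among independently transduced pools also makes an insertion-site or clonal accident an unlikely source of a twofold difference.

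Could IKKα make cells differentiate sooner, rather than make each neurite extend faster? That is possible, but either route gives a real increase in neurite length per cell at day four. It affects the mechanism she can claim, and leaves the measured effect intact.

I would have her report that extra IKKα approximately doubled mean neurite length per cell in MESC2.10 cultures after four days of differentiation, from about 30 to 60 µm. That is an increase of about 30 µm, or 100%, over empty-vector controls, with the confidence interval calculated from the three pool means per group.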